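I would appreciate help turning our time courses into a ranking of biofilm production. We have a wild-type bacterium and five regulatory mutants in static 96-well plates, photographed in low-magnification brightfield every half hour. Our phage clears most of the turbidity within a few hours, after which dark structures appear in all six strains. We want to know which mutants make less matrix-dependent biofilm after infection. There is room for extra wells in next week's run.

Add a matrix-null strain, with and without phage, and use its infected wells to decide what your analysis must reject. Delete essential synthesis genes, covering any redundant matrices. Cells without matrix can form big aggregates after lysis even when wild type does not. Counting every dark structure could therefore supply most of a mutant's apparent biofilm and conceal its defect.

Next, invert the frames, normalize local contrast, blur, apply a single threshold, and median-filter the masks. Plot object areas over time for the infected null and wild type. If the null's aggregates are distinctly larger, set a maximum area that removes them but spares mature colonies. Apply it everywhere, total the inverted intensity that remains, and list the aggregates as a separate phenotype.

Test this on wells you did not tune on, since the rule is not established across organisms. The null should read almost zero, merged wild-type and small mutant colonies should remain, and nearby cutoffs should preserve your conclusions. Confirm the ranking with a matrix stain, and rely on staining if sizes overlap or films are confluent.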